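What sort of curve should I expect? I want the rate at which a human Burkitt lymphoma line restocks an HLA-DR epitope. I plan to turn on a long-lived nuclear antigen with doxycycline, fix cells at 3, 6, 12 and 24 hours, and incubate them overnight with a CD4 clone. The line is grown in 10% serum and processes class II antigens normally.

Best answer: You're using a start-up to stand in for routine operation. The two can differ greatly whenever a process draws gradually on a reserve, because at start-up the reserve doesn't exist yet.

Your reserve is the nuclear protein. In B-lymphoblastoid cells, class II presentation from antigens like this doesn't become detectable until 36–48 hours after induction. I can't promise the same timing in your line, but I would expect a flat curve at all four points. You might then decide that the cells restock nothing in a day, although you never examined cells with a full supply. Extending the series would still mix accumulation with restocking.

You can probably measure what you want directly. Lymphoblastoid cells can lose essentially all T cell-detectable class II epitopes, along with class I, after 20 minutes on ice in 0.131 M citric acid, 0.066 M Na2HPO4, pH 3.1, and live to display new ones. Don't substitute the familiar one-to-three-minute wash.

Induce until recognition stops rising, try that treatment, then neutralise and wash. Since your cell type is different, confirm survival, a near-background starting signal and a response to added peptide. If those pass, reculture, keep your four sampling times, add several later days, and express each fixed sample relative to unstripped cells.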